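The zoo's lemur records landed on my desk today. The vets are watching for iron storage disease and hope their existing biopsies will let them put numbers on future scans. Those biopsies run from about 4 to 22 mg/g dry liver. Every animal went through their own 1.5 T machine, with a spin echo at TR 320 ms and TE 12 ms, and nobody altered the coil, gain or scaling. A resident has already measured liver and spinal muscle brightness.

Having a muscle column does not oblige me to divide by it. With an unchanging setup, a TR this short and iron in this range, I could easily gain more noise from the denominator than I lose in scanner variation.

I'll fit ln(iron) against the liver mean as it stands, then exponentiate the predictions. I know of no validation in lemurs, so I'll see whether the quotient does any better on animals excluded from fitting. The vets also need a warning that my curve holds only while their equipment and settings stay put.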